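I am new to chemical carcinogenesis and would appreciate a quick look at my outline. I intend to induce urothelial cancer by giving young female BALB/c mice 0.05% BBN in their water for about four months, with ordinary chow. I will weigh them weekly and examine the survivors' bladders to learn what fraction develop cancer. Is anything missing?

You need the upper urinary tract, and the mice that don't survive. BALB/c females from Japan SLC on MF chow mostly get invasive renal pelvis or ureter cancer, which is probably why they waste and die early. Bladder sections miss most of their cancers. Your supplier and feed might not give the same pattern, so choose one diet and try a small group first. Section both pelves, both full ureters and the bladder at decline, death or week 17. If the cancers lie upstream, study them there, or change to C57BL/6J males for bladder disease.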